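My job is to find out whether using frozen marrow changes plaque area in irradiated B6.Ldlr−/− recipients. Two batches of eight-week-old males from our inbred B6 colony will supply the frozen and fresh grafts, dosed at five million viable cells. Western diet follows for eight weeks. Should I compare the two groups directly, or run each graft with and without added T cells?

Cell death on thawing is the obvious worry, but dosing by viable count keeps live cell numbers equal. Less obviously, separate donors supply each arm, and a graft passes on its owner's predispositions. That distorts a comparison when the donors differ genetically. BALB/b grafts can yield smaller plaques than B6 grafts while their T cells make disease worse, probably for this reason. The literature is mixed, so in such a study I would check, comparing same-donor marrow with and without T cells and keeping a syngeneic pair to test the need for mismatch.

Here both batches come from one inbred colony. There is no strain difference to import, and no alloreactivity to separate from it. Added T cells would answer nothing I was asked, so I will compare frozen with fresh directly, in two groups.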